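When two peptides bind overlapping sites on a protein, an unlabeled one displaces a fluorescent copy of the other, and fluorescence polarization falls. The labeled peptide, or tracer, therefore need not be the one you want to study or block. The usual approach of labeling your own peptide can make a measurable interaction seem out of reach. Practical experience is that labeling can turn a soluble peptide insoluble. A weak tracer also stays mostly unbound unless you use much more protein.

If your labeled peptide is unusable, label a competing partner and leave yours unlabeled. This gives an indirect affinity and has not been compared with changing the dye or linker. These amounts suit a tracer with a dissociation constant (Kd) near 0.4 µM and a low-micromolar competitor.

1. Choose a partner that binds the same site, preferably more tightly, and stays soluble when labeled. Look for shared key residues and target mutations that disrupt both interactions.
2. Titrate 0 to 4 µM protein, with its site exposed, into 0.1 µM tracer to measure the Kd.
3. Mix 0.1 µM tracer with enough protein for half-maximal binding, here 0.4 µM, and add 0 to 40 µM of your unlabeled peptide.
4. Accept the tracer only if your peptide gives a sigmoidal fall in polarization and a nonbinding peptide does not. Fit a competition model to obtain the affinity.

If you have an untried labeled version of your peptide, check it before switching. Dilute it in assay buffer and compare fluorescence before and after centrifugation. Titrate the supernatant with protein known to bind the unlabeled peptide, then compete with that peptide, including tracer-only and nonbinding controls. If the tracer stays dissolved and gives a saturable, displaceable signal, keep it. Otherwise, switch. This shows only whether the tracer is usable.

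The substitution is established in a spectrometer for the yeast kinetochore peptides Mif2 and Ame1 binding Mtw1-Nnf1. Treat affinities as approximate, since calorimetry can indicate several-fold weaker binding. Other pairs and inhibitor screens need their own validation. In a screen, use your unlabeled peptide as the positive control and confirm that hits block it, because displacement does not prove identical contacts.

Measure your peptide directly, by pull-down or calorimetry if necessary, when seeking selective blockers, which a substitute can miss, or testing target mutations, which may also weaken the substitute. Otherwise, keep direct labeling when it gives a soluble, tight-binding tracer, and label the competing partner when it does not.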